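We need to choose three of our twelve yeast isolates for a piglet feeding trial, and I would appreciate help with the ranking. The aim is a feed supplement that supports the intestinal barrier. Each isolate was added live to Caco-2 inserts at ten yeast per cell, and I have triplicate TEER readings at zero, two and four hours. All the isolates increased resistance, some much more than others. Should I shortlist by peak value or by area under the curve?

Hold the shortlist until you have tracer flux data, because either ranking could favor an isolate that damages the barrier. Live yeast tend to raise Caco-2 resistance nonspecifically for about six hours, even when junctions are coming apart. Settling and growth may be responsible, although this is unproven, and there is no established correction. The evidence covers only a few species, without mucus or flow, so some of your isolates may truly tighten junctions. Here is how to find them.

1. Qualify fresh monolayers by TEER before any yeast go in.
2. Test each isolate at 0.1 and 10 yeast per cell, alongside medium controls and harmless baker's yeast. A dose-dependent resistance rise shared across yeasts suggests a nonspecific effect.
3. Add Lucifer Yellow apically at 1 mg/mL with the inoculum. Read basal fluorescence, F, at the start and hourly for at least seven hours, with excitation at 425 nm and emission at 540 nm. This is the measurement that decides the ranking.
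4. Compute relative flux as 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Scores reliably under 100 support tightening, while scores over 100 indicate leakage. Set the endpoint from a pilot, since dye builds up slowly and an early lack of difference is inconclusive.
5. Run a parallel cell-death assay. Leakage points to junctions only if the cells remain intact.
6. Blot membrane-enriched extracts for ZO-1 and occludin at two, four and six hours. Stain ZO-1 and look for gaps, broadening or zigzag borders.
7. Test secreted products using sterile-filtered supernatants. TEER is appropriate for these, read immediately and about 90 minutes later against pH-matched medium.

Advance the isolates that reliably reduce flux while preserving viability and junction proteins, even if fewer than three qualify. Where flux and proteins agree against TEER, follow them.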